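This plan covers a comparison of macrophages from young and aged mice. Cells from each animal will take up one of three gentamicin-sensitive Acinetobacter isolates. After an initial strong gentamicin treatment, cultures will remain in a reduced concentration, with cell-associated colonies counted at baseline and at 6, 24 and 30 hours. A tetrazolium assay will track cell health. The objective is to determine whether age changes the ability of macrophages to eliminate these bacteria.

Acinetobacter can leave macrophages alive, and under gentramicin each departure registers as a kill. Whichever age group lets more bacteria go could thus appear more bactericidal, even with matching tetrazolium signals.

Each harvest will consequently end with an antibiotic-free period, provisionally two hours. It will begin with two washes, the last plated to confirm removal of outside bacteria. It will close with colony counts of all the overlying medium (S) and of the cells beneath (L).

Because outside replication would masquerade as release, we will first follow each isolate by serial plating of supernatant freed of macrophages. Optical density could overlook early doubling and will not be used. If numbers climb, we will cut the period, to as little as twenty minutes provided release remains detectable.

For each mouse, we will report L/L0 and (S+L)/L0, with L0 the baseline count, plus S/(S+L). Lower retention in one age group will not be attributed to better killing if that group also releases more. Conclusions will be limited to cultured cells.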